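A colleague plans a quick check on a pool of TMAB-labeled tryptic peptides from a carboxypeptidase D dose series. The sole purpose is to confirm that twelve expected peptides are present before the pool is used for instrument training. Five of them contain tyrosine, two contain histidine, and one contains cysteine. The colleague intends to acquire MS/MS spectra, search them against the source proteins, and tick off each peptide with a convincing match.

Judge each of the twelve peptides by its fragment spectrum, exactly as proposed. A correct precursor mass and a convincing fragment series establish that it is in the pool.

The residues mentioned would matter if the plan were to infer cleavage from relative intensities. With TMAB labeling, peptides bearing Cys, Tyr or His differ from channel to channel in ways that do not reflect enzyme dose, and they are normally omitted from that calculation. This check asks only about presence. Uneven channels do not undo an MS/MS identification, and omitting those peptides would throw away valid answers.

In the search, specify TMAB at N-termini and Lys and permit nontryptic C-termini. Allow oxidized Met, singly and doubly iodinated Tyr and His (+125.897 and +251.793 Da), and cyanylated Cys (+24.995 Da), so that altered forms can be recognized as well. Apply the lab's normal identification criteria.

The plan is approved with all twelve targets included, and each confident match should be recorded as present.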